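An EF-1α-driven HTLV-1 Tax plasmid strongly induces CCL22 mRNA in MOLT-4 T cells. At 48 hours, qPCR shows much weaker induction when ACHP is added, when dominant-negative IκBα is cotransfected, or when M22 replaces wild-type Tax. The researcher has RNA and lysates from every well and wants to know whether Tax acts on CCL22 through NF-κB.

**Do three agreeing tests settle it?** No. NF-κB sustains Tax stability, so all three can deplete the protein, even with EF-1α driving transcription.

**Does that happen here?** Findings vary between laboratories, so blot these lysates quantitatively for Tax.

**What if Tax is lower?** Dilute wild-type plasmid with empty vector in unblocked cells and plot CCL22 induction against Tax protein. Samples on that curve could be explained by Tax loss alone. Samples well below it support an additional NF-κB role. Where the curve approaches baseline, you cannot tell.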